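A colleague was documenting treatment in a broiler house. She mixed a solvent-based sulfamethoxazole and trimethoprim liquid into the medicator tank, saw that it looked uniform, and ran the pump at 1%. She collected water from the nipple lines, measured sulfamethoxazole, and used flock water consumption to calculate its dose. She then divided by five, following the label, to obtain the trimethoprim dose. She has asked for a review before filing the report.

The trimethoprim figure is unsupported. Dividing by five assumes that both drugs travelled equally well from a hundredfold concentrate to the nipples. Poorly soluble trimethoprim can arrive at roughly a twentieth of target while its partner is close to full strength, even from fresh, uniform stock containing solvent. Evidence is limited and this house may lose less, so only measurement can settle it.

For now, she should enter "not determined", with a footnote stating the nominal dose and that the birds may have received far less.

At the next treatment, she should measure both compounds in the tank and at several nipples, before each refill and around 1, 4, 8 and 12 hours later. Dividing measured by intended concentration gives recovery. Low trimethoprim recovery in the tank places a loss there, while good tank recovery with persistently poor nipple recovery points downstream. Each daily dose is the sum of nipple concentration (mg/L) times interval consumption (L/kg). If delivery is poor, she should try weaker stock at a higher pump setting and measure again.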